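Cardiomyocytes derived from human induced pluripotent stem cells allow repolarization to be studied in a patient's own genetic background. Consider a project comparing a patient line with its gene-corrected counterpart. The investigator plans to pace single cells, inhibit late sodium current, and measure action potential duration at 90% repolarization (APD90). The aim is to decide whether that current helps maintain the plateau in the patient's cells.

The customary approach is to add ranolazine and treat the amount of shortening as a measure of late current. Its flaw is that inhibiting a current does not guarantee the expected change in the whole action potential, even after the best-known off-target has been excluded.

Mouse ventricular myocytes illustrate the point. They have negligible IKr, the potassium current that ranolazine also blocks, yet 30 µM ranolazine increases their APD90 while inhibiting late current. Additional targets are a possible but untested reason. The more selective eleclazine, at 10 µM, decreases APD90, including in normal cells. These effects are established for acute treatment of cells isolated from young adult males, at 1 Hz and 35–37 °C.

Human cells repolarize through a different mix of currents, and ranolazine does shorten the corrected QT interval in patients with long QT syndrome type 3. Neither observation predicts the response of a particular stem cell line, so the first task is to find its direction.

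Record APD90 at a fixed rate and temperature before and during exposure. Divide each cell's change by its baseline and multiply by 100. Compare the result with vehicle recordings of equal duration. Treat the corrected line in exactly the same way, because a response in patient cells alone cannot show that their late current is excessive.

Three outcomes are possible. Shortening relative to vehicle qualifies ranolazine as a shortening control under those conditions, though it does not establish selectivity. An unchanged duration can conceal opposing effects, and calls for confirmation of late current block followed by another inhibitor. Lengthening shows that ranolazine is unsuitable for the purpose without revealing why. In that event, try eleclazine and evaluate it against vehicle in the same manner.

Once a compound shortens APD90, follow it with an unrelated selective blocker. Attribute part of the plateau to late current when the two agree.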